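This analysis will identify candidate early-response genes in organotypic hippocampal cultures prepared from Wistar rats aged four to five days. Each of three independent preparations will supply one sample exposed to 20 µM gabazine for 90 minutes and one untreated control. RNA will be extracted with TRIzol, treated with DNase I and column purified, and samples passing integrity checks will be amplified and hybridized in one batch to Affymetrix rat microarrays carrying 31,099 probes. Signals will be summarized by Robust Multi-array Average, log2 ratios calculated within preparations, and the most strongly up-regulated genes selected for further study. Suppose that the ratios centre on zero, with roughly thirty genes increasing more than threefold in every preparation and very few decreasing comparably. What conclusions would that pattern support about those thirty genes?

The signal begins as RNA from all the cells in a slice, so it reflects abundance, the balance of synthesis and decay. Extraction and column purification lose some material, especially small RNAs, but should do so similarly in paired samples. DNase removes genomic DNA, and integrity checks guard against unequal degradation.

Amplification and hybridization could distort the result, because amplification favours certain sequences and 3′ ends, and probes differ in affinity. However, each transcript is compared with itself on the same probes in one batch, so these biases largely cancel. To create the pattern, they would have to favour the same thirty transcripts more than threefold in the treated sample of all three preparations, which is implausible. Cross-hybridization could misassign an occasional signal to a related gene, but would not explain the set.

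At the final step, Robust Multi-array Average forces the arrays to share a distribution, so centring on zero is partly imposed and could conceal a global shift. Thirty changes among about 31,000 measurements will hardly disturb that normalization. Background and saturation generally compress large ratios, and noise would produce decreases about as often as increases.

The pattern therefore supports real, reproducible increases in these transcripts after 90 minutes of gabazine, consistent with a response to disinhibition and increased network activity. The thirty genes are sound early-response candidates. Their precise timing, cell of origin, and whether they are transcriptionally induced without new protein synthesis are matters for the planned follow-up.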